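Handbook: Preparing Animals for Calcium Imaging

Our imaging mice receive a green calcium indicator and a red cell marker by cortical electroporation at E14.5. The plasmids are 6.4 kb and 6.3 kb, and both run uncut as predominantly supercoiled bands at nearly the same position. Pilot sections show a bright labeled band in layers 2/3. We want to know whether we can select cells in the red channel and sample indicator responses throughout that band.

1. Use the usual equimolar mix, because these plasmids already match in length and supercoiling. A depth bias arises when one plasmid is more mobile and apparently penetrates farther from the ventricle, additionally labeling earlier-born, deeper neurons while its slower partner favors superficial ones. This pair needs no redesign.
2. Select red cells across the whole band, since both plasmids should reach the same cohorts.
3. Confirm indicator signal in each selected cell and record as normal, because expression levels vary among cells in any electroporation.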